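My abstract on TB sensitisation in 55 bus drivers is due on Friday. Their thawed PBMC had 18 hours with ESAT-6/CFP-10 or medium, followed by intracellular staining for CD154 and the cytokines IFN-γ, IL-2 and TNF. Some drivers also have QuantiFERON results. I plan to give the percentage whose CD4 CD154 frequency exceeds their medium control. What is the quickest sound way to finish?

Switch to CD4 cells expressing any of your three cytokines. CD154 alone can greatly inflate the count, since noise from its high background and non-specific activation can both push stimulated wells above controls.

Compare each driver's wells by one-sided Fisher's exact test on cell counts, then apply Benjamini–Hochberg correction. Report drivers with both an adjusted value of at most 0.01 and a frequency at least triple background, acknowledging that weak responses get missed.

Findings on CDEvidence aside, check both readouts against your QuantiFERON results, because reports on CD154 are limited and vary by laboratory.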